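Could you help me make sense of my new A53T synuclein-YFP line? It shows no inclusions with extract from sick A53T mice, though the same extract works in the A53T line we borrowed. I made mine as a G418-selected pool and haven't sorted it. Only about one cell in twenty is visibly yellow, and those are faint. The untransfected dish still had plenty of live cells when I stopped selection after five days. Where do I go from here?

Your selection almost certainly didn't finish, so the pool is mostly cells without the reporter. The few positives probably make too little synuclein-YFP to form visible inclusions. Since the extract works in the borrowed line, I'd leave it alone and fix the cells.

1. Check which parent line you used. HEK293T cells already carry neomycin resistance, so G418 won't select them. If that's what you have, move the insert into a puromycin or hygromycin vector, or rely on repeated sorting.

2. Otherwise, run a kill curve with fresh G418 from about 200 to 1,200 µg/mL. Choose the lowest dose that kills all untransfected cells in 7 to 10 days. Five days is usually too short, and crowded cells survive better, so keep them sparse.

3. Meanwhile, transiently transfect your plasmid and look after 24 to 48 hours. Plenty of bright, diffuse cells means the construct expresses. If they're faint despite a good control transfection, check the promoter, Kozak sequence and reading frame by whole-plasmid sequencing.

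4. Transfect afresh, start selection 48 hours later and continue for two to three weeks, until the control dish is dead and colonies have grown. Sorting the brightest cells from your existing pool is a reasonable side bet, but with such faint positives I wouldn't depend on it.

5. Sort single cells into 96-well plates, using the borrowed line as your brightness guide, or use limiting dilution at about 0.5 cells per well. Keep 12 to 24 clones across the medium to bright range, and discard any with spontaneous inclusions.

6. Test each clone beside the borrowed line with sick-mouse extract, nontransgenic extract and lipid alone, using identical delivery and reading at about 72 hours. Pick for strong response with low background, and freeze early vials.

Allow about two months. If equally bright clones still won't seed, compare your tag position and linker with the borrowed construct. If expression keeps fading, switch to lentiviral delivery. The borrowed line can carry your experiments in the meantime.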